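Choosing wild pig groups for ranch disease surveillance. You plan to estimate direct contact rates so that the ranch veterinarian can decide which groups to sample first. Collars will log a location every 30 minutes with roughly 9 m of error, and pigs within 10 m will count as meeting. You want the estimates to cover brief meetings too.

A ranking built only on interpolated tracks could hide lost contacts. Interpolation adds contacting pairs yet reduces some within-group rates in wild pigs, though how widely this occurs is unknown.

Keep the rates from the original fixes. Predict positions each minute, count half-hours with any contact, and compare the two rates for every pair. Recheck declines after making the fixes, timestamps, threshold, time tolerance and daily denominator identical. If the losses remain, give the veterinarian both rates and the sampling priorities that follow from each.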